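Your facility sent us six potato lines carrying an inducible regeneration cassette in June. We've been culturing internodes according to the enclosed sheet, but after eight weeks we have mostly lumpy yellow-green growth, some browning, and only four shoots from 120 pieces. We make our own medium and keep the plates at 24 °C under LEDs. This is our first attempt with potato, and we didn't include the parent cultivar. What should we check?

Check the induction step first, since callus with few shoots most likely reflects weak or mistimed induction or the wrong hormone balance.

1. Make fresh inducer, add it below 55 °C, and confirm the sheet's start and withdrawal times.
2. Check hormone units and any transfer to shoot medium, because prolonged auxin favours callus. Add zeatin riboside and GA3 after autoclaving.
3. Limit browning with internodes from four-week-old plantlets, fortnightly transfers, 20 to 22 °C and about 50 µmol/m²/s of light.

Repeat with 20 internodes per line, with and without inducer, and ask us for the parent. Failure throughout suggests medium or conditions, while shoots without any inducer benefit suggest induction. Meanwhile, root your four shoots and try green callus on MS with 2 mg/L zeatin riboside and 0.02 mg/L each of NAA and GA3.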